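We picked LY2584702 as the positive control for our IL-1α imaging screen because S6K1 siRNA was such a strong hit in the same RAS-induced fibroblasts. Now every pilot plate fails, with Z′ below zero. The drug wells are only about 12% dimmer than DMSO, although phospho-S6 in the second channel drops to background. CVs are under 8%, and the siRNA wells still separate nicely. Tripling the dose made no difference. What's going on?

Your assay is working, but LY2584702 is the wrong positive control. In RAS-induced fibroblasts, it can shut down phospho-S6 while lowering IL1A only slightly, whereas S6K1 knockdown lowers cytokines with little change in phospho-S6. Your second channel confirms drug activity but doesn't predict IL-1α. More drug won't help, and with CVs near 8% you need roughly a 65% drop to reach a Z′ of 0.5.

Use the siRNA against non-targeting wells for plate QC now. For a compound control, try rapamycin at 20 to 100 nM or Torin 1 at 25 to 100 nM from induction, since mTOR inhibition reduces IL-1α translation. RELA siRNA is a good fallback.

Why the drug is weaker is unresolved, but you can check three possibilities:

- Losing S6K1 protein may remove a noncatalytic function, or activity toward other substrates that survives the drug. Rescue by both wild-type and kinase-dead siRNA-resistant S6K1 would support the former.
- If the drug goes on later than the siRNA, it may miss the establishment of the IL-1α feedback loop. Start at induction and refresh every two days, though the effect will probably stay small.
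- Off-target effects may exaggerate the siRNA hit if it rests on one sequence or pool. Test three independent duplexes.

Run one plate comparing early and late LY2584702, the individual siRNAs and both mTOR inhibitors, and save the rescue for if you need the mechanism. Score IL-1α per cell and check nuclear counts, because early mTOR inhibition can alter senescence itself.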